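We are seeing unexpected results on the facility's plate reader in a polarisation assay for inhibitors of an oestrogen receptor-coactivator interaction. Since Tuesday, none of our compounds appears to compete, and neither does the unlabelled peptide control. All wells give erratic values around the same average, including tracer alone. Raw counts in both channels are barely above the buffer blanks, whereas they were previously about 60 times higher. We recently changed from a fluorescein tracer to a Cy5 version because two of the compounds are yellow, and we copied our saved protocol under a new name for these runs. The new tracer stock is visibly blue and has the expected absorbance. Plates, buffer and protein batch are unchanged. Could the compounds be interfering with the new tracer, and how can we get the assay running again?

Your copied protocol is almost certainly still using the fluorescein optics, so the reader barely sees Cy5. Compound interference can't explain the failure of tracer-only wells, and polarisation calculated from near-blank counts is just noise.

- Select excitation around 620 to 640 nm and emission around 670 to 690 nm in both channels, with a matching dichroic. Ask the facility whether a red polarisation module is actually installed.
- Read buffer and a tracer dilution series, resetting the gain and focal height. Aim for at least ten times the blank at your working concentration.
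- Recalibrate the G factor, then check free tracer, tracer with receptor, and the unlabelled peptide control.
- Repeat the receptor titration before running compounds, since changing the dye can alter the affinity and assay window.

If counts stay low with the correct optics, make a fresh dilution and measure plain Cy5 fluorescence, ideally on another instrument. A good signal there points to the polarisation optics, while a poor one suggests a dilution error or adsorption to the tubes, which 0.01 percent Tween-20 usually reduces.

If no red module is available, return to fluorescein and check the two yellow compounds with compound-only and compound-plus-tracer wells. Either way, the runs since Tuesday need repeating, as they say nothing about your compounds.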